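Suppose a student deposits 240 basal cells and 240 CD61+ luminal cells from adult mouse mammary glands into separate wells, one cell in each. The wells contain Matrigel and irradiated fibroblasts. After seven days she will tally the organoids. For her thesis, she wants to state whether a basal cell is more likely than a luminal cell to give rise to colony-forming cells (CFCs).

**Question 1. What will her tally suggest, and can she accept it?**

It will suggest that basal cells are more likely to yield CFCs, and she cannot accept that. Roughly half of the CFC-containing luminal wells have no visible organoid, compared with a small share of basal wells. The actual frequencies are similar. Tiny clones are one possible explanation, and undivided or dispersed cells are another. In either case, repeating the tally or hiding the sample names leaves the error intact.

**Question 2. How should she find out what the wells contain?**

She should take pilot wells from both populations and note their appearance on day 7. She then harvests all of them one by one, the apparently vacant wells included. Digestion takes 60–90 minutes at 37°C in 5 mg/ml dispase, followed by 3–4 minutes in 0.25% trypsin/EDTA and pipetting.

Each well's contents are replated on an adherent surface with irradiated fibroblasts. The mammary colony medium contains serum, EGF and 10 µM Y-27632, and the incubator is set to 5% oxygen. She counts colonies after 6–7 days and checks each count against that well's earlier appearance. Both populations need this check, because agreement in one cannot vouch for the other.

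**Question 3. What belongs in the thesis?**

Frequency is the number of wells yielding colonies divided by the number assayed. She should state how many gave only one colony, which an undivided founder could produce. Output per positive clone goes in a separate figure, corrected for dilution and shown with medians and distributions. She should expect basal output to be about seven times luminal output.

Neither figure measures pre-existing CFCs, which requires freshly sorted cells, or stem cells, which requires transplantation.

Close pilot agreement in both populations would let her keep the tally. If the vacant-looking wells change the comparison, she should replate her main experiment and base her statement on those frequencies.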